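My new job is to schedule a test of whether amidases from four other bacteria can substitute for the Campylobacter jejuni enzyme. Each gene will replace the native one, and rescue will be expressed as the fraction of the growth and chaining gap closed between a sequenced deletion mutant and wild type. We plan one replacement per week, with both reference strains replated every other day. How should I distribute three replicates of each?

Every score depends on a damaged reference staying equally damaged while it keeps multiplying. If a reference adapts, the scale moves, and replication won't restore it.

My zero point is the deletion strain, which would go through about fourteen passages. It can regain much of its growth and lose its longest chains within five, for unknown reasons and without a suppressor appearing in the sequence. A useful enzyme tested in week four might then seem no better than having none. Poorly rescued strains might adapt too, though that is only my suspicion.

So the baseline has to come from minimally passaged isolates, clean genome or not. I'll freeze three independent isolates of every construct as soon as I have them, logging construction passages. Each replicate will be a block containing one isolate of everything, revived on plates with minimal regrowth. Separately, I'll passage the isolates and parent at least five times and compare them with their early stocks, scoring growth and full chain-length distributions individually. If either defect softens, I'll report both states and calculate rescue from the earliest.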